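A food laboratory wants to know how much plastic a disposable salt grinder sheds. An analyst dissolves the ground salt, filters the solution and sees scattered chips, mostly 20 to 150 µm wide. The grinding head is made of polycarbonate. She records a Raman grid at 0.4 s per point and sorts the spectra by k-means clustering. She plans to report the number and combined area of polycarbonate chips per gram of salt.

**Question 1. How are totals from the clusters likely to differ from the truth?**

Both will tend to be too small, particularly the area. Brief exposures give poor spectra near chip margins, so clustering leaves out borders and sometimes entire chips. Perhaps only half the number and a third of the area will survive. One chip can also appear as several, but she cannot rely on that to balance the losses.

**Question 2. How should she obtain the totals?**

She should measure shapes optically and use Raman only to name the material. With the filter clamped flat, she takes a darkfield image in which the smallest chip covers more than about 50 pixels. After a light blur, she sets each pixel's threshold to its Gaussian-weighted local mean minus a constant. Large and small chips get separate passes, initially with 49-pixel and 9-pixel windows.

Next she marks several images by hand. She adjusts the windows, constants and size boundary to minimise the mean relative error in count, total area and summed Feret (caliper) diameters. She reviews false positives and misses individually, since totals can hide both.

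She then records about 20 s from the middle of each chip, staying well within solid material on curled ones, and searches a spectral library. On a few chips she tests extra spots for agreement. Finally, she counts the polycarbonate chips, adds their optical areas and divides by the salt mass. Measuring a random n out of N objects requires scaling by N/n. If chips touch, she should filter less solution.

**Question 3. Could she simply triple the mapped area?**

No. Laboratories report mixed results, and her loss may be quite different. She can find it by laying the map over the photograph, reuniting split chips and taking longer spectra of unassigned ones. Mapped area divided by confirmed optical area estimates her recovery.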